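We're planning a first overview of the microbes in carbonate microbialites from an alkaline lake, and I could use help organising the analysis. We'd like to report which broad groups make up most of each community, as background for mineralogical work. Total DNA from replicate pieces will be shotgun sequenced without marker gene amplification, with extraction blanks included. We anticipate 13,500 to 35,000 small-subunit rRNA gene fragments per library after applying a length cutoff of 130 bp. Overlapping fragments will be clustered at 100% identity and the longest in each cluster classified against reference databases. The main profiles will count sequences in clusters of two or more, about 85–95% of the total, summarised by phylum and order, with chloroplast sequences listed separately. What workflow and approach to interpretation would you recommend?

Requiring clusters of two or more preferentially removes rare lineages, since their fragments seldom overlap. Here, though, the excluded sequences total only 5–15%, and many will be error-bearing or non-overlapping reads from groups already counted. Even if they all belonged to one unseen phylum, which is very unlikely, the retained groups would still make up at least 85% of the sequences. Your filter is suitable for describing the dominant groups.

I would organise the work as follows:

1. Trim adapters and poor bases, merge overlapping pairs, extract small-subunit fragments with a tool such as SortMeRNA, and apply the 130 bp cutoff.
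2. Cluster as planned, keeping each cluster's read count per library.
3. Classify representatives against one release of SILVA, using PR2 for eukaryotes. Leave short, ambiguous fragments at the deepest rank they support.
4. Compare with the blanks and remove evident contaminants. List chloroplasts separately, and keep mitochondrial sequences out of the bacterial totals.
5. Sum read counts by phylum and order, and plot each replicate, stating the retained and unclassified fractions.

Report the results as relative abundances of rRNA genes, since copy number and extraction efficiency separate these from cell counts or biomass. Groups that are consistently abundant across pieces can be described confidently as the major community members. Those, particularly any abundant cyanobacteria and algae, are the natural candidates to examine alongside the carbonate phases.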